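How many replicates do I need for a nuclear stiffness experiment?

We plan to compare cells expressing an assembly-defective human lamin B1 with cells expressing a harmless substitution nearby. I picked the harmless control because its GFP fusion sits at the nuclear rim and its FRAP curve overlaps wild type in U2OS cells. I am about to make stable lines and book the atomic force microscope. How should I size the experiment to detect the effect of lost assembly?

Estimate replicates from the variation between independent cultures in a pilot, but validate that control first. Lamin B1 is held to membranes by a farnesyl group, which could give a weak polymerizer both a normal rim and normal FRAP. If both your mutants assemble badly, you could wrongly conclude that assembly does not affect stiffness, however many cells you probe.

Prepare wild type and both mutants with and without a cysteine-to-serine change in the CaaX motif. Express these six in U2OS at matched levels, score about 200 cells each after one and two days, and compare FRAP within the same compartment. Your control should match wild type in the nonfarnesylated set as well as the farnesylated one. If it becomes more mobile or more cytoplasmic than nonfarnesylated wild type, choose another.

Also incubate the purified proteins at 0.1 mg/ml in physiological buffer for an hour, spin at 12,000 g for 20 minutes, and compare soluble fractions, including a known nonpolymerizer. Remember that aggregates also pellet.

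This concern is extrapolated from sparse fly evidence, so the paired test is how you find out for human B1.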